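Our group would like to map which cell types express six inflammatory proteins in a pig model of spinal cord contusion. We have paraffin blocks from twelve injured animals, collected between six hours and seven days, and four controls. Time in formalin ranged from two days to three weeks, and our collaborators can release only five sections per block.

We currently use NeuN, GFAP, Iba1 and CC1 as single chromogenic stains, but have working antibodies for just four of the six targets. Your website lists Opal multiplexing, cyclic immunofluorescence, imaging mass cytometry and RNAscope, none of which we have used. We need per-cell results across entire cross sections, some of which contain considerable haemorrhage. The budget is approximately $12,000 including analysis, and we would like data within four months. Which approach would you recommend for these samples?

We recommend Opal multiplexing with whole-slide multispectral imaging. Its amplification helps with overfixed tissue, and spectral unmixing reduces interference from blood autofluorescence.

We would run two six-marker panels, each containing your four cell markers and two working targets. A third section would go to RNAscope for the two remaining targets with cell markers, a fourth to RNA control probes, and the fifth would be spare. RNAscope measures transcript rather than protein, but often identifies the source of secreted cytokines better. Three weeks in formalin may weaken its signal, so test the longest-fixed tissue before ordering pig probes.

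Optimise on separate pig cord with comparable fixation and haemorrhage, and check whether fixation time tracks survival time, since that could mimic a biological trend. CC1 can label grey matter neurons near a day-old contusion in mice, making neuronal proteins look oligodendroglial. This is uncertain in pigs, so we would check CC1 against NeuN and SOX10 in injured pilot tissue, and substitute SOX10 as an oligodendrocyte lineage marker if neurons label. Allow roughly six weeks for optimisation, four for staining and six for analysis, including manual checks of GFAP and Iba1 cell assignments. The budget is plausible but tight, subject to a quote, and limiting RNAscope to a subset is the easiest saving.

Imaging mass cytometry is the fallback if blood overwhelms the fluorescence, although you could probably afford only selected regions. Cyclic immunofluorescence is better if you need all targets in the same cell, but risks detaching haemorrhagic sections.

Please send us your target list, antibody details and fixation times so that we can price a pilot.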